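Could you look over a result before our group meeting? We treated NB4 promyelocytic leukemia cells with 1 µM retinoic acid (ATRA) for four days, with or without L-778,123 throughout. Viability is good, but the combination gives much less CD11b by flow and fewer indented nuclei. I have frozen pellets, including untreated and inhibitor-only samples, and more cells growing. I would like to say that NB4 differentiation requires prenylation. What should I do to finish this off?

That claim could mislabel differentiating cells as blocked. In HL60, continuous L-778,123 suppresses both your readouts while granulocytic transcripts rise. Whether NB4 behaves likewise needs checking.

Measure ITGAM, ITGB2 and JAML mRNA in your pellets against a stable reference. Induction resembling ATRA alone, well above untreated and inhibitor-only levels, means the program proceeds. Confirm in new cultures by washing out both agents at 24 hours, restoring ATRA to both arms if the control needs it. Look for surface CD11b and respiratory burst, even with round nuclei. Claim a block only if transcript induction also fails.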